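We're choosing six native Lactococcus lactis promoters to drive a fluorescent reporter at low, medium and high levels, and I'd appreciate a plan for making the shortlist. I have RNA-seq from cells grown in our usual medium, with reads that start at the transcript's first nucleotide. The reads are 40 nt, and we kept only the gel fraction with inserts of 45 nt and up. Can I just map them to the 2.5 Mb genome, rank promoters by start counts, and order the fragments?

Build the ranking by insert length before ordering. Even that gel fraction can yield adapter in around half its reads. Mapping them raw and end-to-end drops short products, while recovering and pooling them could flatter a promoter that makes little complete message.

Find where the 3′ adapter starts in each read, clip it, and retain the length and original 5′ end. Map the whole set end-to-end. If many remain unplaced, remove their last bases one at a time until they match exactly, going no lower than about 14 nt and testing that limit on shuffled reads. The reads you gain should approximate the mappable adapter-bearing ones and sit at recognized starts.

For each promoter, count 5′ ends on its strand in three columns: full-length, short with adapter, and other recovered prefixes. Share ambiguous reads equally among their locations.

Choose your tiers from the full-length column, confirm them with unique reads, and flag candidates dominated by short inserts. Those might reflect abortive initiation, though library preparation can also shorten inserts. Let reporter fluorescence settle the final order.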